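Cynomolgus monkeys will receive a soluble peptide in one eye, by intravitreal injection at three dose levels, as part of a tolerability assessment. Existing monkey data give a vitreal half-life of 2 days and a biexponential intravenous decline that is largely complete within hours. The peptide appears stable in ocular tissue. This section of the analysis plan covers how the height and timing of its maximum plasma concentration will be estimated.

The schedule must accommodate a maximum on the first day or around days 2–6. Vitreal half-life describes only departure, and a comparably slow stage on the way to blood would make a direct model peak too early and too high. Peptide evidence for this is sparse and findings differ among laboratories, so our own profiles must settle it.

Before dosing, we will drive the two-compartment intravenous model with each of two inputs. The immediate input is k1·Dose·exp(−k1·t), with k1 = 0.35/day. The alternative routes that flow into a transit compartment, which empties into plasma with rate constant k2, explored from 0.12 to 1.04/day.

Blood will be taken at 1, 3, 6, 12, 24 and 36 hours and on days 2, 3, 4, 5, 6, 9 and 12.

Provided exposure scales with dose, k2 will be estimated jointly from all post-injection profiles, with k1 and the systemic rates locked. It will not be borrowed from another species, because no scaling is established. We will report the maximum from whichever model reproduces the climb, crest and decline, since both predict the same total exposure.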